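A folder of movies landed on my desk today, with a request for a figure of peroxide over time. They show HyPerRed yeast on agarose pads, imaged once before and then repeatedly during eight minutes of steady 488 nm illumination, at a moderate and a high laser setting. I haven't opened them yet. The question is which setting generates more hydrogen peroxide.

I shouldn't equate brightness with peroxide here, because blue light also bleaches this probe. I'll probably find about two flat minutes and then a decline, steeper at high power even if peroxide is greater there. I'll check that timing, which isn't well established.

The signal is how much less the sensor fades than unresponsive C199S, so I need identically acquired C199S movies at both settings. After normalizing every cell to its starting brightness, I'll divide sensor values by the control mean for the same moment and power. The higher ratio indicates more peroxide.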